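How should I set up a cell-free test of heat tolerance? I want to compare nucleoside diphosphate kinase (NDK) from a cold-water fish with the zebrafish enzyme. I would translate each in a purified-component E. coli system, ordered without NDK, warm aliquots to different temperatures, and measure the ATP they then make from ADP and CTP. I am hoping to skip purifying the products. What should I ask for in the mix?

Ask for it without trigger factor as well, and use repurified proteins and washed ribosomes. Ordering it without NDK does not guarantee that the activity is absent. Trigger factor preparations can carry high NDK-like activity that stays put through stringent repurification. That is known for one laboratory's batch, and commercial ones should be treated as possible carriers. Your curves could otherwise partly describe the heat tolerance of a contaminant.

Have the other proteins passed through two successive affinity columns in stringent buffer. The ribosomes need two washes in buffer containing 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, each with a 2 h spin at 150,000 g and 4°C, and then exchange into low salt.

Peptide synthesis works without trigger factor, but products that need it to fold are untested in the cleaned system, so a silent unheated sample says nothing about heat tolerance.

Expect a little background. Heat a no-mRNA reaction at every temperature, assay everything with and without CTP, and plot each enzyme's CTP-dependent ATP after subtracting the matching control.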